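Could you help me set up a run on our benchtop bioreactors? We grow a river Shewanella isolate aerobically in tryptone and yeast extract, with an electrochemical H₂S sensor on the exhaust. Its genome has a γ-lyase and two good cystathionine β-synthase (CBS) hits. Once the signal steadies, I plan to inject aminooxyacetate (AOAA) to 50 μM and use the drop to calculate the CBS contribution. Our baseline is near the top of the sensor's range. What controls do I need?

Make room for the signal to rise. Bacterial CBS hits often turn out to be the cysteine synthases CysK and CysM, which capture sulfide using O-acetylserine. AOAA attacks their cofactor, pyridoxal phosphate. Your sensor sees what remains after consumption, so blocking them while the γ-lyase runs should push the trace upward, even at your dose in rich medium.

1. Check the annotated reaction of each hit. Sort the candidates into sources and sinks, mark which each inhibitor could reach, and write down the expected direction.
2. Dilute the exhaust by a known factor or use a wider sensor range. Saturation would make a real increase look like no response.
3. Run AOAA and vehicle injections in parallel, holding pH, stirring and airflow constant. Include a cell-free injection to check for artifacts. Maintain aeration, since anaerobic sulfite or thiosulfate reduction needs separate testing.
4. Calculate specific release as gas flow × dilution-corrected H₂S concentration / total biomass. Confirm changes with methylene blue.
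5. In separate runs, try 7.5 mM propargylglycine for the γ-lyase and 3 mM aspartate for any mercaptopyruvate sulfurtransferase route. Titrate active compounds, remembering that higher AOAA doses may suppress the γ-lyase too.
6. Repeat with deletions and complemented strains, including cysK and cysM if present. Higher release after both AOAA and deletion, with complementation undoing the deletion's effect, indicates a sink.
7. Look for minor sources by adding 10 mM cysteine to a strain without the main producer and retesting the remaining candidates.

The AOAA increase has support from only one species, and inhibition of CysK is an inference. Your best check is to inject a cysK mutant, which should respond only slightly if CysK is the target. A true CBS could still give you a drop, but don't convert any change into a production share until you know which enzymes moved it.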